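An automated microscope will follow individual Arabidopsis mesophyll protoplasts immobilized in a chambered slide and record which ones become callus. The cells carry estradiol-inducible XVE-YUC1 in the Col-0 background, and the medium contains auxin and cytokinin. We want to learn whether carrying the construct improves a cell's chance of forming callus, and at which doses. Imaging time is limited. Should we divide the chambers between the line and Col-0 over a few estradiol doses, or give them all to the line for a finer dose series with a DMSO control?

Divide the chambers between the genotypes. The reason follows from what each chamber measures.

Tracking gives a frequency, namely the number of cells that form callus divided by the number followed. Call the wild-type frequency at dose d W(d), and the line's frequency L(d). The advantage you want to know is

A(d) = L(d) − W(d).

A slide containing only the line lets you calculate L(d) − L(0), where zero means vehicle. Substituting gives

L(d) − L(0) = [W(d) − W(0)] + A(d) − A(0).

You can rely on this to equal A(d) only when estradiol leaves wild type unchanged and A(0) is zero. For these cells, A(0) is positive, since uninduced XVE-YUC1 protoplasts form callus more often than wild type. A small auxin supply from leaky expression is the probable cause, but the algebra holds for any cause.

The line-only design therefore subtracts a real gain from every result. A dose that preserves the advantage looks inactive, and a dose that removes it looks inhibitory. Tracking more cells or adding more doses cannot recover A(0), because W(0) is never measured.

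The procedure follows directly.

1. Load both genotypes at equal density, and include both in every imaging run.
2. Assign each to untreated, vehicle, and 0.1, 1 and 5 µM estradiol chambers. Hold DMSO at 0.1% in all treated chambers and treat both genotypes on the same schedule.
3. On day 14, apply one definition of callus to all images and calculate each frequency.
4. Calculate L − W for every treatment, including those without estradiol, and estimate uncertainty across independent protoplast preparations.

Expect an advantage at zero and 0.1 µM, but not at 1 or 5 µM. Give up the finer series and assign half the chambers to Col-0.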